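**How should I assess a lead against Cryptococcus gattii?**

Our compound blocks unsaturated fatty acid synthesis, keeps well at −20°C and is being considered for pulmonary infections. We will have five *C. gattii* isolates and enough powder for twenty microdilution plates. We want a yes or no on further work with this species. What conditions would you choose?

**Best answer**

A broad "no" would rest on cells spared the conditions they meet in a patient. Damage that is tolerable in easy circumstances may show only under an added demand. Steroid-treated zebrafish larvae have normal-looking muscle until warming stimulates swimming and fibres detach, probably because resting puts too little strain on them.

For your yeast, the added demand might be the CO2 in tissue. Against its relative *C. neoformans*, an inhibitor of your pathway can appear inactive in air but inhibit growth in 5% CO2. The evidence is thin, and *Aspergillus fumigatus* shows no such change, so for *C. gattii* I only suspect that air would give a false rejection.

Settle it by testing both atmospheres. Run duplicate dilution series, 0.125–64 µg/mL if soluble, in serum-free, MOPS-buffered RPMI. Hold one in air and one in 5% CO2, each at 35°C for 72 hours. Confirm that drug-free wells grow and the pH holds. If the effect carries over, the inhibitory concentration should repeatedly be at least fourfold lower in CO2. Wait for that comparison before ruling the species out.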